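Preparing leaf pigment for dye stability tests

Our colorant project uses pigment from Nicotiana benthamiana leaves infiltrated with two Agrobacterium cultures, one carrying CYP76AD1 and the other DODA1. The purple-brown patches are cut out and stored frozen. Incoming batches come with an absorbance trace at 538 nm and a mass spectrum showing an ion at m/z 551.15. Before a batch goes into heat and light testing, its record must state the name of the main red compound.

Expect gomphrenin I, the 6-O-glucoside of betanidin. The two introduced enzymes yield unstable betanidin, and the leaf decides where sugar is attached. A host flavonol glucosyltransferase probably favors position 6, whereas betanin requires position 5. The incoming data cannot settle the name, because gomphrenin I, betanin and isobetanin share that mass and all absorb near 538 nm.

1. Obtain standards of both gomphrenin I and betanin, since identification depends on comparing their retention times with yours. Gomphrena globosa flowers are a source of the first, and beetroot extract locates betanin and isobetanin.
2. Collect uninfiltrated tissue to show the background, and tissue also expressing a betanidin or cyclo-DOPA 5-O-glucosyltransferase, which should contain betanin and essentially no gomphrenin I. Cover several leaves and harvest days, because proportions vary.
3. Grind the tissue frozen. Extract on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid. Cold and ascorbate limit degradation.
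4. Run a C18 column with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Adjust until the standards separate, or a match will mean nothing.
5. Plot m/z 551.1 for glucosides and 389.1 for betanidin. A 389 signal beneath a 551 peak probably reflects glucose loss, which any of these isomers can undergo. Follow 470 nm and m/z 340.1 for vulgaxanthin I, since yellow pigment can mask the red.
6. Match retention times, then spike separate aliquots with each standard. The correct one enlarges the peak without splitting it.

Enter the name only after this check, because evidence for gomphrenin I is limited and the host enzyme is unidentified. If the project needs betanin, add the 5-O-glucosyltransferase to future batches.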